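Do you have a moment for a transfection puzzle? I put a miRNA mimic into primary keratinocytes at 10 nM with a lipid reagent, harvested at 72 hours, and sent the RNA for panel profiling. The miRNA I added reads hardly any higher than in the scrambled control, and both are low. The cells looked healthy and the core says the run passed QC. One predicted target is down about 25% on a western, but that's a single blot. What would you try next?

My best bet is poor delivery. A transfected mimic usually reads far above the control even at 72 hours, partly because material trapped in endosomes gets extracted too. A 25% drop on one western is within blot variation.

The other serious possibility is that the panel can't see your mimic. Chemical modifications or a different 3' end can defeat ligation-based assays, and some probes simply perform poorly, all without failing QC. First confirm that the mimic and probe correspond to the same arm, 5p or 3p.

The quickest test is a specific qPCR on your leftover RNA, including control RNA spiked with diluted mimic. A large increase in the transfected sample points to the panel. If only the spiked sample rises, suspect delivery. If neither does, try a fresh mimic aliquot and check assay compatibility with the supplier.

For the repeat, use early-passage cells at 50 to 60% confluence in low-calcium medium, since differentiating keratinocytes transfect poorly. Try 10 and 30 nM with RNAiMAX, alongside a validated siRNA that should give at least 70% knockdown. Collect RNA at 24 to 48 hours and protein at 48 to 72, in three independent transfections. Judge success by repression of a validated target or reporter, because detectable mimic isn't necessarily active.

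If the siRNA also fails, switch to nucleofection or lentiviral expression.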